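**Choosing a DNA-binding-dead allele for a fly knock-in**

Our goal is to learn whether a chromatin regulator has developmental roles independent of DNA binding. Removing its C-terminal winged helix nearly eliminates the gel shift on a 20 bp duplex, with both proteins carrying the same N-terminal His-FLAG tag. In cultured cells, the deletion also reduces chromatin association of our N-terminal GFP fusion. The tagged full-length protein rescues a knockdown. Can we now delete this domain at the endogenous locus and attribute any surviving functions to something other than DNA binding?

**Best answer:** First establish that the deletion stops binding without a tag, because that is the protein your flies will make. An N-terminal tag could mask a secondary DNA-binding surface. Full-length protein would still work through its winged helix, which is why rescue cannot reassure you, but the truncation would look dead. Your supposedly DNA-independent functions could then come from a protein that still binds DNA.

1. Predict DNA-contacting residues along the entire sequence, including both ends, and place tags away from likely patches.
2. Prepare both proteins with cleavable tags. Cleave, then remove the free tag, protease and uncut fusion. This is the most important step. If it is impractical, test both proteins tagged at each terminus in turn.
3. Titrate the original and new pairs against roughly 1 nM labelled DNA of 20, 40 and 60 bp, keeping buffer and GC content constant. Short DNA may not accommodate multiple contacts, so length alone can change which protein binds better.
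4. Work out R = KD(deletion)/KD(full-length) for every condition, then divide tagged R by untagged R at each length. A departure from one beyond replicate error means the tag changes the apparent effect of the deletion.
5. Repeat the cell comparison with GFP at each end, or use untagged proteins and an antibody recognizing both. Equal expression and nuclear localization cannot substitute for this.
6. Check oligomeric state, for example by SEC-MALS. A deletion can destroy dimerization while leaving DNA binding, which would also confuse your fly phenotypes.

Use the allele as binding-dead only if binding disappears across tagging arrangements and lengths. If it just weakens, the domain contributes and the allele cannot settle your question. Where constructs conflict, believe the untagged ones.

Evidence for this artefact is narrow, and its frequency is unknown. These comparisons will show whether it affects your protein.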